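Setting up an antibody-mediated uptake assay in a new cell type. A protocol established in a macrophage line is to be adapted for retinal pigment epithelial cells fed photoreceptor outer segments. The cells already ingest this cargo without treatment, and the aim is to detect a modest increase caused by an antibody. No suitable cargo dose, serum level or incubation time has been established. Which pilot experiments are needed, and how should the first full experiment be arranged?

I would run two pilots, first cargo dose against time and then serum, looking for conditions where basal uptake is about a third to half of maximum and still rising. Use consistently mature monolayers, typically at least two weeks after confluence for ARPE-19 and four to eight weeks for primary or stem cell-derived RPE. Macrophage timings may mislead because RPE internalises bound cargo more slowly.

Start with 1, 3, 10 and 30 outer segments per cell, read at 1, 2, 4, 6 and 24 hours in triplicate. pHrodo labelling suits live imaging, although pigment can attenuate the signal. FITC with trypan blue quenching is a good endpoint alternative that separates bound from internalised material.

Next, test the best two doses in 0, 2 and 10% heat-inactivated serum. Serum supplies bridging ligands and can drive uptake high enough to hide your effect. Include MFG-E8 with Gas6 or protein S, starting around 1 to 2 µg/mL each, to show that an increase is detectable, and 5 to 10 µM cytochalasin D to define background. Choose the condition that best separates the positive control from baseline relative to well variability. My starting bet would be five segments per cell, low serum and four hours.

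For the full experiment, test antibody at 0.1, 0.3, 1, 3 and 10 µg/mL with matched isotypes, vehicle, no-cargo wells and both pilot controls. Preincubate for 30 minutes with whichever carries the target, cells or cargo. Randomise four to six wells per condition across inner wells, repeating controls on each plate, and run at least three independent cultures, adding more if pilot variability demands it. Fix the primary time point beforehand, analyse cultures as the replicates, and report raw signal and nuclear counts alongside fold changes. Judge the increase against vehicle and its specificity against the isotype, since any drop in the isotype wells could otherwise pass for modest stimulation.

Use one outer segment batch and remix it often, as it settles quickly. Also check the mechanism before starting: if the antibody works through macrophage Fc receptors, RPE may lack the receptors needed to respond. If it needs complement, include serum that has not been heat-inactivated.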